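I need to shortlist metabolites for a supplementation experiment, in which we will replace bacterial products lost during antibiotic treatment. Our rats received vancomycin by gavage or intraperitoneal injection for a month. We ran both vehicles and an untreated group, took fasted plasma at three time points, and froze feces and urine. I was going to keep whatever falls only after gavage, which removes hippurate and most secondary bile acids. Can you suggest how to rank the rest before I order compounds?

Hold the order, because your filter may be discarding the best candidates. Repeatedly injected vancomycin can lower those same metabolites, usually less than gavage does. Poor absorption and renal clearance do not guarantee that it stays out of the intestine.

Rebuild the shortlist from log10(value / concurrent untreated median). Model treatment and day as fixed effects and animal as random, contrasting each arm with its own vehicle. Cluster the t-values of responsive metabolites by Ward's method. If the injected profiles sit with the oral ones and several secondary bile acids fall repeatedly, drop the filter and rank by the size and consistency of the oral decrease.

Assay feces from both routes for vancomycin and community composition. Passage through bile is only a hypothesis, and metabolites can move while composition barely changes. Rising taurine-conjugated primary bile acids would support gut exposure, but flat values would not clear the injected arm.

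Before buying hippurate, check your urine for kidney injury markers. Its level also depends on host glycine conjugation and renal handling, and vancomycin can damage kidneys.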